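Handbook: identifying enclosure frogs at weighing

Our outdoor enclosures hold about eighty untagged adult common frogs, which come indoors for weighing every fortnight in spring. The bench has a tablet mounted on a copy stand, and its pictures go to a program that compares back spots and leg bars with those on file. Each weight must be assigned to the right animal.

A picture of a frog records its pigment together with its posture, its shine and tiny shadows from muscles and skin bumps. The program can mistake any of these for markings, whichever camera you use. Blotting and shading leave the shadows, so work in pairs and use water.

1. Rinse the frog separately, because debris adds false spots.
2. Submerge it briefly in a plain dish of shallow, clean, amphibian-safe water. This suppresses both shine and shadows.
3. Have your partner hold its ankles, back uppermost, and ease the legs backwards without twisting or fully straightening them. Sitting hides the bars, and swimming rearranges them.
4. Shoot straight down through still water, shaded and without flash, since ripples and reflections spoil the pattern.
5. Select the whole animal and orient every picture alike, so that the same areas are compared.

If you are alone, let the frog float free and inspect at least ten candidates. The supporting evidence comes from agile frogs and essentially one camera, so test our tablet on known individuals first.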